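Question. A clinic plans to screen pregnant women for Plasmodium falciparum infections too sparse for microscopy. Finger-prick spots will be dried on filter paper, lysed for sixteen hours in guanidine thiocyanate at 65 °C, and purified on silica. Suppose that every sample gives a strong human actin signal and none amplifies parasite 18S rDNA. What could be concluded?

Model answer. The plan assumes that a very long treatment does the job of a short one more thoroughly. Yet a preparation often improves only up to a point, after which unwanted effects take over. Spinning blood, for example, removes platelets that inflate a plasma lipid measurement, but longer, harder spins nudge it up again, possibly by squeezing lipid from red cells.

The sixteen-hour incubation corresponds to the excessive spin. In this extraction the error runs towards false negatives, so infected women could go untreated. The result would not establish absence of infection.

For unknown reasons, overnight lysis can leave low-density parasite DNA undetectable while increasing human DNA recovery, so actin cannot validate these negatives. The clinic should extract spare spots with one hour at 65 °C and purify at once. Each batch needs a blank and a spot at about 2,000 parasites/mL, and that spot's 18S signal should decide whether extraction worked.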